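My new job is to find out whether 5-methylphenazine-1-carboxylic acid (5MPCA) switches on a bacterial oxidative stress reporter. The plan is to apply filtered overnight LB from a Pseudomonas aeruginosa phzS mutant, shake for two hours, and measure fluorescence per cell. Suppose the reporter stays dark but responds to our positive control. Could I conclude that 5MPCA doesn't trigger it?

The exposure here is inferred from a genotype. Wherever a blocked reaction is trusted to supply its substrate, a negative result may only mean that the substrate never built up.

The positive control would vouch for my reporter, but not for the filtrate. Pseudomonas phzS mutants can leave next to no 5MPCA overnight, for reasons still unsettled, so I might call a compound inactive without having applied it. Other labs' findings are mixed, and I should look for m/z 239.0815 by LC-MS first.

If it's missing, I'll use E. coli K-12 expressing phzA-G, phzM and phzS frameshifted at nucleotide 998, grown overnight at 30 °C under plasmid selection if my reporter strain tolerates the antibiotic, and verify that filtrate too. Adding 5 mM dithiothreitol just before use raises antibacterial activity, but could itself affect a redox reporter, so I'll run every filtrate, including empty-vector controls, with and without it.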